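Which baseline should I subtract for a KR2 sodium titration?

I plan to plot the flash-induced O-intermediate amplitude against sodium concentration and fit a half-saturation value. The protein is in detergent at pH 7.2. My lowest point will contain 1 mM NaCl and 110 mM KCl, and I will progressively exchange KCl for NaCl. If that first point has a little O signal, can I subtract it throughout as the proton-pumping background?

Hold off on that subtraction. Detergent-purified KR2 at pH 7.2 shows hardly any O in 1 mM NaCl, but gives a small signal when 110 mM KCl is included. Your proposed baseline may therefore depend on a salt that you remove as the titration proceeds. Treating it as constant could distort the low end of the curve.

This effect varies between labs, so measure it with your protein before fitting. Prepare 1 mM NaCl in 50 mM Tris-HCl, pH 7.2, with and without 110 mM KCl. Count any sodium carried in with the stock, and keep protein concentration and flash energy equal. Subtract the O amplitude without KCl from the amplitude with it. That tells you how much of your first point depends on adding KCl, though it does not tell you why.

Drop the description "proton-pumping background" too, since naming a pumped ion takes transport measurements. Show the potassium-free point beside the curve, and report your fit as an apparent half-saturation of the O signal in NaCl/KCl mixtures.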